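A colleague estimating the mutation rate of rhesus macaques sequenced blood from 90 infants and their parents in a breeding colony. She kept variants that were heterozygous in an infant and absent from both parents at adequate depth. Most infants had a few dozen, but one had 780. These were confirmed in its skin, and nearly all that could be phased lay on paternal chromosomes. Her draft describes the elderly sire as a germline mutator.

The claim needs a plot of those 780 calls by genomic position. A mutator sire would scatter mutations across the genome. If they crowd into one stretch of one chromosome, his blood has probably been taken over by a clone that deleted that stretch. His sperm would still transmit the missing haplotype, so its ordinary variants would look new in the infant.

Her checks cannot separate these explanations. Inherited variants also appear in skin and phase to one parent, and the sire's remaining copy can supply enough reads to pass a depth filter.

If there is a cluster, she should compare each parent's ratio of heterozygous to homozygous genotypes there with that of other colony animals. Lost heterozygosity and stray alternate reads in the sire, including at rejected calls, point to the clone. Reduced depth supports deletion, but copy-neutral loss leaves depth normal. His skin is the useful tissue to test, since it should be heterozygous.

She should then mask the region and recount. If the remainder suits the parents' ages, the mutator claim should go.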